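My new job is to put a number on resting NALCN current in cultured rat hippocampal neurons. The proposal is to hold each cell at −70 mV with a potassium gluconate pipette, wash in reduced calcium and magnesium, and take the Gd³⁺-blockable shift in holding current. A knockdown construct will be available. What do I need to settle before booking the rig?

Everything in this proposal rests on one voltage. In cultured mouse neocortical neurons, the same response reverses near −60 mV, far from NALCN's 0 mV, and is small at −70 mV. An outward current that Gd³⁺ also blocks might be hiding NALCN, although neither component has been identified. Rat hippocampal cells are an open case, so I need their current–voltage relation.

I'll keep 1 µM TTX in every solution, since voltage-gated sodium channels carry about nine-tenths of the net low-divalent response at rest in the neocortical cells. From −70 mV, I'll give 50 ms steps between −100 and −50 mV and average the final 5 ms. I'll run these with Ca²⁺ and Mg²⁺ at 1.1 mM each, then at 0.2 mM each, and repeat both in 10 µM Gd³⁺. That gives me:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

Reversal well below 0 mV, or time-dependent outward current, will tell me the response is mixed. I would then start at −100 mV, where contamination appears minimal, and multiply by the ratio of driving forces, 70/100.

I mustn't call that product a ceiling. Other inward currents would inflate it, but NALCN in cell lines sometimes loses conductance with hyperpolarization. If neurons resemble HEK293 cells in divalent-free solution, which is unknown, I could be nearly threefold low. I'll check that D(V)/V levels off at the most negative steps and that inward current doesn't decay during them. Either failure leaves the estimate unresolved, and passing won't prove constant conductance up to rest.

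I'll also track seal stability and use the knockdown, because leak through a weak seal grows in low calcium and is blocked by Gd³⁺ too.

If D(V) is straight and heads to zero near 0 mV, I'll use the resting measurement. If it is mixed and passes both checks, I'll report 0.7 × D(−100) alongside the net resting current.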